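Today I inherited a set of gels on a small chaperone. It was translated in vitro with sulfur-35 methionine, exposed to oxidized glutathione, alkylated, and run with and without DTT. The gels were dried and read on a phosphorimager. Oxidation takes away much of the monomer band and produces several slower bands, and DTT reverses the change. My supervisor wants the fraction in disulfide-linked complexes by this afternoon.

A rushed estimate could overstate the complexes if these were Westerns, where oxidized monomer can stay in place yet escape the antibody until reduced. I would then separate first and reduce afterwards on a diagonal gel. But I'm counting radioactive decay, which oxidation cannot hide, so ordinary band quantification holds. I'll subtract background from an unsaturated scan and divide the DTT-sensitive upper counts by those counts plus the monomer counts. After checking the total against the reduced lane for material that failed to enter, I'll send that fraction.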